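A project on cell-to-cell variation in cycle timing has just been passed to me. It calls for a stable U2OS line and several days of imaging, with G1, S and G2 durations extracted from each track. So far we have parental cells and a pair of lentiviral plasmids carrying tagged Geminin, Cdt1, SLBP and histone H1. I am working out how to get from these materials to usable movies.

Cdt1, Geminin and SLBP levels together are enough to tell G1, S and G2 apart. The histone fusion, H1-Maroon1, adds a view of mitotic condensation that I do not need. It would be an easy marker to sort and track, but its stable lentiviral expression can impair U2OS proliferation. I could end up measuring slowness that I had introduced.

I will therefore delete it before making any particles. That means checking the map, cutting with EcoRI, purifying and closing the backbone, and sequencing the join. Separate neomycin and hygromycin cassettes will let me select both vectors, and merging the three channels will give me nuclei to track.

Brightness could also mislead me at the sorter. Geminin-low cells at the top of both the Cdt1 and SLBP ranges have often become quiescent or senescent. My G1 gate belongs lower, at modest Cdt1 and moderate SLBP.

Support for the histone effect is narrow, and I cannot assume it applies to other lines. I will compare my cells' growth with the parent's and verify the gates by DNA content.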